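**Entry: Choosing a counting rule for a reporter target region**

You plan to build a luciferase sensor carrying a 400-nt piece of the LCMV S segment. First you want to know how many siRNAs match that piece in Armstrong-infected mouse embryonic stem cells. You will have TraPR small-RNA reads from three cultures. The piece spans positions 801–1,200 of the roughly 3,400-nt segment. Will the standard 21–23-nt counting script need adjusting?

**When adjustment is needed:** Counts that include LCMV segment ends pick up reads starting at a terminus with a non-templated 5′ G. In stem-cell TraPR data, many are 21 nt long and may exaggerate siRNA abundance, although their origin is unresolved. Whole-virus totals are therefore calculated with and without them.

**What applies here:** Your interval begins 800 nt from the nearer end. No terminal small RNA can reach it, so flagging would leave your number unchanged.

**Procedure:**

1. Align 18–32-nt reads to the combined mouse and viral reference, counting multimappers once.
2. Select 21–23-nt reads within positions 801–1,200 and scale them per million 18–32-nt reads.
3. Tally the strands separately, since only reads complementary to the sensor transcript can guide its cleavage.
4. Look for a peak near 22 nt, reads on both strands and 22-nt phasing. An internal position alone does not make a read an siRNA.

**Action:** Run the standard script unchanged and report its count alongside these routine checks.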